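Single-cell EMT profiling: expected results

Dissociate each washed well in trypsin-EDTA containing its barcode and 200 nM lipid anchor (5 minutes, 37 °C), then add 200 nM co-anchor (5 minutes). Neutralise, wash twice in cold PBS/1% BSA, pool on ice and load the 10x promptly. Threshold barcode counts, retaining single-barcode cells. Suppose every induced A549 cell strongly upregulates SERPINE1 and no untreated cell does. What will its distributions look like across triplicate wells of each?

Your distributions depend on each cell keeping its well's label, so I would first consider barcode loss or exchange after pooling. The anchors are noncovalent, but the co-anchor stabilises them, BSA mops up free lipid oligos, and cold, prompt handling slows transfer. To be misassigned, a cell would have to lose its own signal and gain another above threshold. Partial loss or pickup usually produces a negative or multiple-barcode call, which you discard. A convincing false subpopulation would need wholesale exchange, which is unlikely here.

The other consideration is ambient RNA. Damaged induced cells will release abundant SERPINE1 transcripts into the pool, giving some untreated droplets a few counts. With a healthy suspension, contamination is roughly a few percent of a droplet's RNA, far too little to mimic strong induction. Empty droplets will show you that background.

Expect all three induced wells to show a single, broad, high SERPINE1 distribution, and all three untreated wells to sit at zero or low basal counts, with replicates agreeing closely after depth normalisation. Shallowly sequenced induced cells may form a small low tail, and an occasional untreated-labelled cell may be high because of an undetected doublet or a wrong call. Those stragglers would not indicate resistant cells or spontaneous EMT. The two conditions should separate clearly with the protocol as written.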